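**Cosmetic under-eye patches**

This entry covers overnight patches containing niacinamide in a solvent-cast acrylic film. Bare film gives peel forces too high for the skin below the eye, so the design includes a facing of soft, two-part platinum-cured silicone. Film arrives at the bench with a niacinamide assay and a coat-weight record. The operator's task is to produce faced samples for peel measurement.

1. Dry the film to below 1% residual solvent, because leftover solvent can hinder curing.
2. Knife the freshly mixed silicone straight onto it. Gel cured elsewhere and laminated can remain on the skin at removal.
3. Apply 15–20 mg/cm², because coatings near 10 mg/cm² cure and hold unreliably.
4. Heat both layers together at 80 °C for 20 minutes, so the silicone sets in close contact with the acrylic.
5. Peel a sample to check for transfer, and measure niacinamide content and release, because these settings are unproven for this ingredient.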